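When injections of an empty DNA vector slow a mouse's tumour, it is tempting to credit the DNA sequence, especially if the preparation passes the standard test for bacterial endotoxin. Yet detergent extraction largely removes the activity without altering the sequence. The probable culprit is a contaminant that the test misses.

Any material harvested from a culture can bring passengers along, and ruling out one of them says little about the rest.

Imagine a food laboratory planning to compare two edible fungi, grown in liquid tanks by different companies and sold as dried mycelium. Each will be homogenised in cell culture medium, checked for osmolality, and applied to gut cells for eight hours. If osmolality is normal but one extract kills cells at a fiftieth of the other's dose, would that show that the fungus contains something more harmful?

Two production processes are being compared along with two organisms, so an effect of either process could be assigned to its fungus. The mycelium is the counterpart of the DNA, dried broth is the possible passenger, and osmolality is the reassuring test. It measures total dissolved particles and can miss something harmful in small amounts. A perfectly useful fungus might be dropped from development.

With dried microalgae, washing before disruption can raise tolerated doses between twofold and a thousandfold, possibly by removing growth salts. Whether mycelium behaves similarly needs checking. Suspend it gently at 10% w/v in isotonic medium, pellet it, and repeat before homogenising in the starting volume. Test washed extract, unwashed extract and saved washes at doses representing equal amounts of powder. Removable material should show up as toxic washes and a milder extract. Compare their protein contents as well, because dried fungal threads may leak, and losing their contents would also make the extract milder.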